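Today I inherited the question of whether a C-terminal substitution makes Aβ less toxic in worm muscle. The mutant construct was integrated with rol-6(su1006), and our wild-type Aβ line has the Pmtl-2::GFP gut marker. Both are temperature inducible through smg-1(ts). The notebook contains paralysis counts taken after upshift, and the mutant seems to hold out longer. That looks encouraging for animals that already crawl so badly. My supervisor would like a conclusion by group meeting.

I cannot call this protection yet. Although I might expect rolling to hasten paralysis, Rollers actually paralyze later than GFP-marked worms with the same construct. The marker alone could explain these counts. I need a wild-type Aβ Roller in the same smg-1 background, shifted alongside the mutant in at least three runs. Within each run, I will subtract its time to 50% paralysis from the mutant's. The marker effect is known from only a few strains, so I will include our GFP line to see how far apart the two wild-type references fall.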